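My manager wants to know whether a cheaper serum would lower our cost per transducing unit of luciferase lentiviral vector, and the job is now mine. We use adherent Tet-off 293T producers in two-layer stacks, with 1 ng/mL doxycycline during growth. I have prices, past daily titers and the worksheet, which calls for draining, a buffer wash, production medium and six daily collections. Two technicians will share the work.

To see a serum effect, I need replicate stacks to agree, and that wash worries me. It tends to depress cumulative yield and widen its scatter, probably because it loosens cells to a degree that depends on who is pouring. I could end up mistaking a technician's touch for a serum difference.

Can I drop it? With 4 mL left behind and 250 mL added, doxycycline in the medium falls about sixtyfold, and it falls again the following day. That is enough for induction, so neither arm gets washed.

Each technician will handle replicates of both sera. They'll empty each stack gently, then promptly and slowly feed 250 mL of warm complete medium without doxycycline and level the layers. They'll replace and discard that medium after a day, then begin daily collections at 48 hours, tracking titer and shed cells until detachment becomes heavy.

For each stack, I'll divide run cost by the sum of titer × collected volume. An early titer won't do, because it misses later decline. I can't predict how much omitting the wash helps our line, so the current serum needs fresh runs too.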